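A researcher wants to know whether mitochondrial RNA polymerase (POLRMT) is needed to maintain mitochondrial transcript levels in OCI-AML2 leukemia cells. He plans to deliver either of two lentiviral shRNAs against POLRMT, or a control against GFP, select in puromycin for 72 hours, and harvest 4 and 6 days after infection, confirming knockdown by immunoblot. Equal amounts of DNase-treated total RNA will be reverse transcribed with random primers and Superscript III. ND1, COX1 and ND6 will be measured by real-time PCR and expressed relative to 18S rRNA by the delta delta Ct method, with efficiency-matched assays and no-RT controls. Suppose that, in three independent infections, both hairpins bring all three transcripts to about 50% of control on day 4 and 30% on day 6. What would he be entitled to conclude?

The measurements are ratios to 18S rRNA, so a change in that reference could distort them. However, 18S is made by nuclear RNA polymerase I and forms a large, fairly constant share of total RNA. To produce these results on its own, that share would have to double by day 4 and more than triple by day 6, which is not credible. Slower growth might reduce ribosome content per cell, but this would tend to understate the mitochondrial decline. Similar raw 18S Ct values from equal RNA inputs would confirm that the reference is behaving.

Off-target effects or the stress of infection and selection could also lower mitochondrial transcripts. The GFP hairpin controls for the shared handling, and two different hairpins are unlikely to produce the same size and timing of decline through unrelated targets. With knockdown confirmed by immunoblot, POLRMT loss is much the likeliest cause. A hairpin-resistant rescue would add further support.

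POLRMT also primes mitochondrial DNA replication, so some of the decline could reflect fewer templates as well as less transcription from each. Over six days in dividing cells, that contribution could be appreciable. It would affect the explanation of the requirement, but the requirement itself would still hold. Measuring mitochondrial DNA copy number would help separate the two routes.

He would be entitled to conclude that POLRMT is needed to maintain normal steady-state levels of these mitochondrial transcripts in OCI-AML2 cells, with knockdown lowering them by about 50% on day 4 and 70% on day 6. The fall across all three loci is consistent with a general reduction in mitochondrial transcription, although random priming does not distinguish the two strands. The remaining 30% is compatible with incomplete knockdown and does not imply a POLRMT-independent source.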